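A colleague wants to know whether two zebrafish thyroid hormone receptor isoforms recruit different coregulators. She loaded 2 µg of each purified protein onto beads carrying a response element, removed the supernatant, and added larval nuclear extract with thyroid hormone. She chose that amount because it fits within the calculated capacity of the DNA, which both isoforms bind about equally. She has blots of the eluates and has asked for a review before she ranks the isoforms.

The ranking should wait until each isoform has its own input, chosen by coactivator recovery. Recruitment can rise and then fall as receptor is added, and isoforms that bind DNA alike can peak several-fold apart. At 2 µg, the better recruiter could be overloaded and look like the poorer one.

Neither of her precautions excludes this. The fall can occur below DNA capacity and after unbound protein is removed. Receptor that leaves the beads during incubation might hold coactivators in solution, although that explanation is untested. How often the fall occurs is also uncertain, so she should check her own system as follows.

1. Settle the DNA amount, extract amount, volume, incubation and washes, and keep hormone present.
2. Pick an established coactivator of both isoforms as the benchmark, preferably one outside her candidate list.
3. Carry twofold dilutions of each isoform, from about 0.06 to 4 µg, through the entire pulldown alongside beads without receptor.
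4. Blot for the benchmark, a second known coactivator and the receptor, using a shared epitope. Check loading with a protein that binds the DNA beads independently of receptor.
5. Select each isoform's lowest input that gives nearly maximal benchmark signal above background. Extend the range if an end point is best, and confirm that the second coactivator also recovers well.
6. Compare the isoforms at these inputs, even if unequal, on one gel in three independent pulldowns. Report absolute recovery and (coregulator signal − no-receptor signal) / receptor retained after the final wash.

That ratio can vary with dose and does not measure affinity. She should check any difference at neighboring inputs and in cells, for example by chromatin immunoprecipitation. If she needs equal occupancy, she should match it where neither isoform has passed its peak.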